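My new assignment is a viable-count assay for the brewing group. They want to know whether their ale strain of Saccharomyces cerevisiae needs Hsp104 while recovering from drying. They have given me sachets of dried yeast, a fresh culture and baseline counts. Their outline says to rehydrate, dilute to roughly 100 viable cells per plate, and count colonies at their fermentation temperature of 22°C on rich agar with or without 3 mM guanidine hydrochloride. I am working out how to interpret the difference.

Each count arises from cells that first recover and then divide enough times to become visible. A drug that hinders ordinary growth lowers the count just as failed recovery would. Guanidine can do that here: 3 mM costs healthy yeast little at 30°C, but around 22°C thinly plated cells may grow late or never. I could blame Hsp104 for losses unrelated to drying.

Those observations are qualitative and come from a handful of lab strains, so I must test this one. I'll plate fresh cells at 100 per plate on 0, 0.5, 1, 2 and 3 mM at 22°C, with duplicates from that batch at 30°C. I'll count them together and recount later for stragglers. The strongest dose that leaves dependable colonies at 22°C must also cure a prion reporter there, or I can't assume it inhibits Hsp104.

Then I'll divide drug counts by drug-free counts, separately for dried and fresh cells, and compare the ratios. If no dose qualifies, I'll use genetics. Either way, attributing an effect to Hsp104 requires reproducing it with a deletion and no drug.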